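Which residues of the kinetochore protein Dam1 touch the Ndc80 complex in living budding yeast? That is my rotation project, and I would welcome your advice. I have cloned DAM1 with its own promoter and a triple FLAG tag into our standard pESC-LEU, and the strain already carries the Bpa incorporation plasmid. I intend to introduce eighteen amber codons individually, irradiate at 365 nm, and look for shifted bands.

Add one cloning step first: disable the leucine tRNA gene that begins 463 nucleotides before your vector's LEU2 start codon. It is reported to make Bpa incorporation much poorer, so true Dam1 contacts could give no visible shift.

Drop out its HpaI–SfoI segment and religate, provided neither enzyme cuts elsewhere. Otherwise, remove the gene by inverse PCR without touching the LEU2 promoter. Sequence the deletion, confirm leucine-independent growth, and build all eighteen mutants from that parent. The effect has no stated size, but testing one amber site in both vectors will show yours.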